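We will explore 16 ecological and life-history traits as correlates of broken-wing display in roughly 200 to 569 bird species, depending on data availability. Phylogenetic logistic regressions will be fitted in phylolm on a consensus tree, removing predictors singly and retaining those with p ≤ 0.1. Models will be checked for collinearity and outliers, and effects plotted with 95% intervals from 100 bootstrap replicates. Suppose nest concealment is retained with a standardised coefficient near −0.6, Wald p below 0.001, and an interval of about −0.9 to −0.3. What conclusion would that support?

With 100 bootstrap replicates, each end of a 95% interval is set by the two or three most extreme estimates, so the limits will shift somewhat between runs. Whether that matters depends on the size of the shift relative to the distance from zero. An interval of −0.9 to −0.3 implies a standard error of about 0.15, and the simulation error in each limit would be roughly a quarter of that, or 0.04. A rerun might move the upper limit to −0.25 or −0.35, but reaching zero would take about seven times the typical shift. The Wald test, which does not depend on the bootstrap, agrees, as expected for a coefficient about four standard errors from zero. The number of replicates therefore has no bearing on the conclusion for this effect, which also clears the retention threshold of 0.1 by a wide margin.

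We will read the result as strong evidence of a negative association: species with more concealed nests are less likely to perform the broken-wing display, after accounting for phylogeny and the other retained predictors. Each standard deviation increase in concealment multiplies the odds of displaying by about 0.55, with an interval of roughly 0.4 to 0.75. Nest concealment will be reported as a well-supported correlate from this exploratory analysis, consistent with the idea that luring predators away is more useful when the nest is exposed.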